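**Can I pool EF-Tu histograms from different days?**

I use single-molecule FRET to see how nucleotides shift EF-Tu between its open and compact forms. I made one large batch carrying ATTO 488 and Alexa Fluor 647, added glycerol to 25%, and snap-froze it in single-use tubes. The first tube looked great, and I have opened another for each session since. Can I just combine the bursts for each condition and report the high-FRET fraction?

**Best answer**

Hold off on pooling, because that first tube tells you little about the others. Even with your precautions, freezing and thawing this labeled protein sometimes produces a substantial population at E = 0.9–1. Compact EF-Tu may sit around 0.8, so the two can blend, and pooling would hide the inflated sessions.

Your best move is to label a small batch just before your next booking and measure it without ever freezing it. Store it on ice, away from light.

Collect replicate GDP references. Give 0.5–1 µM protein two hours at 37 °C with 10 mM nucleotide, then measure at 50–100 pM in buffer containing 1 mM nucleotide and 0.1 mg/mL BSA. Confirm that a nonhydrolyzable GTP analog shifts it toward compact.

Your frozen tubes are now backups, and each needs its own GDP run. Among doubly labeled molecules, an increase above 0.9 larger than the scatter between fresh runs disqualifies the tube. Clipping the histogram would sacrifice real compact molecules too. Repeat any old sessions that lack this control.

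How often this happens and why are not established, so rely on your own comparisons.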